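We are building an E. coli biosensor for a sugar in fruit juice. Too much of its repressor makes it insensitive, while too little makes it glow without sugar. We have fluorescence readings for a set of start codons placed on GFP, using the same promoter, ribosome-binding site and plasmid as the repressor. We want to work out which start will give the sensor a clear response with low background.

Consider how each reading arose. At steady state, protein abundance is roughly

P = m × k(c, gene) / d,

where m is mRNA abundance, k is the initiation rate with codon c, and d is the rate of degradation plus dilution. Even if m and d stay fixed, normalizing to the standard start leaves

R = k(c, GFP) / k(standard, GFP).

This ratio transfers to the repressor only if k separates into a codon factor times a gene factor, so that the gene cancels. But the ribosome binds a region extending into the coding sequence. That sequence can fold against the start or supply another start, so cancellation is unsafe even with identical upstream DNA. Strengths can shift severalfold and swap rank, including among the three canonical starts. More GFP replicates cannot fix this. You must vary the start on the repressor itself.

1. Check its first few codons for in-frame starts that could sustain expression regardless of your edit.
2. Amplify it with primers carrying N, a mixture of all four bases, at each start position. Sequence the pool to confirm even representation.
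3. Choose the colony count. If a fraction f is acceptable, n independent picks all miss with probability (1 − f)^n. Success therefore has probability 1 − (1 − f)^n, or about 99% for 100 colonies if three of the 64 codons would serve.
4. Measure fluorescence and biomass with and without sugar, alongside the parent. Choose by sensor performance, however unusual the codon.
5. Sequence, rebuild and retest the best clones. Quantify the repressor before attributing their behavior to a lower level.

Support comes from only a few E. coli genes, and many variants may be inactive, so let the rebuilt sensors decide whether the tuning worked.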